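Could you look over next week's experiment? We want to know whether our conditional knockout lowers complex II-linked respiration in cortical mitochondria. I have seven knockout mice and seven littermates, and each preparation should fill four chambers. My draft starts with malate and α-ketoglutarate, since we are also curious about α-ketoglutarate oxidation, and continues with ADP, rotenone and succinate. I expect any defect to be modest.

Give your two questions separate chambers, and make the complex II comparison with glutamate. Even after rotenone, α-ketoglutarate can lower brain succinate rates by well over a third and erase a modest genotype difference. It probably pushes aspartate aminotransferase towards oxaloacetate, a complex II inhibitor that glutamate helps clear.

Chamber one provides your main result. Load 10 mM glutamate and 2 mM malate, then 2 mM ADP and 10 mM pyruvate. Read the complex I-linked rate, add about 1.5 µM rotenone followed by 10 mM succinate, and read the plateau. Finish with atractyloside for the non-phosphorylating rate. Check the doses by titration beforehand.

Use chamber two for your draft. Suppression is not well mapped across protocols, so calculate it for each mouse as 1 − (chamber two succinate rate / chamber one succinate rate).

In chamber three, confirm the result with glutamate present and succinate added before rotenone. Use the fourth for complex IV.

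Compare absolute rates between genotypes. A selective defect should leave complex I-linked and complex IV respiration intact, although blaming the enzyme itself will take a direct assay.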